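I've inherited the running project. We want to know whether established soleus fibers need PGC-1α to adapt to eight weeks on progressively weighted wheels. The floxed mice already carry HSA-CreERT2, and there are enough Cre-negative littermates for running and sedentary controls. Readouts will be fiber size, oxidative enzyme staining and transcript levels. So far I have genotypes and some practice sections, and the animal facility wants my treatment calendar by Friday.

Eight weeks makes boosters tempting, since loaded running can recruit satellite cells and each fusion imports intact alleles. But the skeletal actin promoter comes on as those cells differentiate. Boosters could delete the gene in them, probably before they join a fiber, and I might blame established fibers for a progenitor failure. I can trust this driver's specificity only during quiescence, so all dosing has to precede training.

1. I'll call the first wheel day 0 and give five daily tamoxifen doses on days −18 to −14.
2. I'll leave two weeks for clearance. That interval is only a precaution, and I'll extend it if the protein lingers.
3. No mouse in the main cohort gets tamoxifen once the wheels go in.
4. I'll verify deletion in sedentary soleus. Transcript in runners could come from progenitors, added nuclei or infiltrating cells even if Cre worked perfectly.
5. I'll measure its return within fibers by in situ hybridization and estimate the intact share of myonuclei as 1 − e × N0/N1. Here e is starting recombination efficiency, and N0 and N1 are nuclei per fiber in sedentary and trained mice. If e were 0.9 and nuclei rose by a fifth, a quarter would be intact. With substantial re-expression, normal adaptation would settle nothing.
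6. I'll sort myogenic cells, keeping the differentiating ones, around running days 3–7, and lengthen the washout if they show tamoxifen-dependent recombination. The concern rests on thin evidence from surgical overload, and labs disagree, so I need to check it in runners.
7. I'll judge growth by cross-sectional area, since weight can rise without larger fibers. New fibers need an embryonic myosin stain around day 7, before the marker fades.

If added nuclei seem to hide an effect, I'll request a separate, continuously dosed cohort and read it as deletion in both fibers and differentiating progenitors. A Pax7-CreERT2 comparison would help disentangle them.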